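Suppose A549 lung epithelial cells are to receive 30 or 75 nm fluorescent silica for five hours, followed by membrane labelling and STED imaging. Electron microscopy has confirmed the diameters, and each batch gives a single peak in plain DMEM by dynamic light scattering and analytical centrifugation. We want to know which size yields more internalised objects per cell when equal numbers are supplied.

Let one particle give a photon rate b. A focal volume holding k particles then gives roughly kb. Counting requires b to exceed the detection floor F while kb stays below the detector ceiling S. A usable excitation power therefore exists only if k < S/F. Watershed also requires intensity minima between objects.

In plain DMEM, silica can accumulate on membranes as micrometre-sized agglomerates, breaking both conditions. The sizing peaks place no bound on k there, because they were measured without cells.

We must therefore limit k during exposure by including 10% fetal bovine serum, whose proteins probably stabilise the particles and weaken adhesion. Equal numbers follow from the mass concentration C = Nρπd³/6. With N = 9 × 10¹⁰/mL and ρ = 1.8 g/cm³, our diameters d require about 2.3 and 36 µg/mL, freshly diluted.

This argument cannot guarantee dispersion, so inspect exposed cells at each size and reduce N if clumps persist. Once spots are discrete, segment and count those wholly inside cells. The result measures objects, each possibly several particles, taken up with serum.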